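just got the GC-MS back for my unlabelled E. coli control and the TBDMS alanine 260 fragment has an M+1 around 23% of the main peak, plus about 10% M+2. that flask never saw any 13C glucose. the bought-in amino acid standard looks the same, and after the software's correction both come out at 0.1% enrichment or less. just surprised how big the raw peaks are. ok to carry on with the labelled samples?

Yes, carry on. Natural abundance predicts about 23% M+1 and 10% M+2 for the alanine 260 fragment, just as you measured. The peaks are large because the ion contains eleven carbons and two silicons. Carbon-13 contributes about 12 percentage points to M+1 and silicon-29 about 10, while silicon-30 supplies most of M+2. The matching standard and corrected enrichment of 0.1% or less show that both the measurement and the correction are working.

A few habits will help with the labelled samples:

- Keep the same instrument and integration settings, and include the unlabelled control in each batch to catch drift.
- If you use selected ion monitoring, record at least m/z 260 to 265, since fully labelled alanine appears at 263 with its own isotope tail.
- Dilute or increase the split if peaks approach detector saturation, which distorts the ratios.
- Integrate the whole peak over the same window for every mass, since isotopologues can elute at slightly different times.
- Correct for natural abundance only once. Some flux programs expect raw distributions and handle it themselves, so keep both exports.

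It is also worth recording the alanine 232 fragment, which has lost the carboxyl carbon. Comparing it with 260 gives you the labelling at that position from the same injection.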